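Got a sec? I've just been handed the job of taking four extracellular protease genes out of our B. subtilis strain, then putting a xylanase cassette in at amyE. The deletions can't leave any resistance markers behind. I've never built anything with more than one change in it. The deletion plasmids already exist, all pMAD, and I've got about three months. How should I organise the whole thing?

I'd make the deletions sequentially in one lineage and add the xylanase last. Budget two weeks per pMAD round, one for the cassette and the remaining three for validation and repeats. It fits, but start now.

This week, sequence the plasmid inserts, order primers outside each pair of arms and wholly inside each deleted sequence, and check that your strain transforms, since poor competence is the biggest threat to the schedule. Prep the plasmids from recA+ E. coli, as natural transformation needs multimers. If aprE and nprE are on your list, do them first because they account for most of the activity.

For each round, transform at 30 °C, integrate at 42 °C on erythromycin (1 µg/ml), then passage without antibiotic at 30 °C and cure at 42 °C. Screen about twenty colonies that are white on X-gal and erythromycin sensitive by PCR for the deletion and backbone loss. Restreak positives and run the internal PCR, because a clone with the right junction can have picked up a copy of the gene elsewhere. Keep those with no product, using the parent, water and an unrelated locus as controls. Sequence the junction and freeze two isolates before continuing, so a failure only costs one round.

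Run all four plasmids in the parent during round one to expose any troublesome construct early. Test the cassette there too, which also gives you your comparison strain. If one deletion stalls, use the corresponding BKE knockout and remove its marker with Cre, provided a small scar is acceptable.

Finally, confirm amyE integration by PCR and loss of the starch halo, sequence the genome and assay xylanase. Check the reads for absence of all four deleted sequences and for an intact ldh, which amyE vectors such as pDR111 can partly delete.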